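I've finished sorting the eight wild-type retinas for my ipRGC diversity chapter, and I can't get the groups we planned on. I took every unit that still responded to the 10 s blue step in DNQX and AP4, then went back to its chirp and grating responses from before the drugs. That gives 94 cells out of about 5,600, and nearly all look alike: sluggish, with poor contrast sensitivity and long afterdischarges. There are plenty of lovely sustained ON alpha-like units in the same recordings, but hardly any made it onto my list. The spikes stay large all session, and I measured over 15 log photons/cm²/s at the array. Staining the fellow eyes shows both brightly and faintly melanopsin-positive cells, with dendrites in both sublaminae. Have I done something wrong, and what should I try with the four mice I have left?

Your recordings sound fine, but your screen probably selects M1-like cells and misses most others. In M4 cells, the sustained ON alphas, weak melanopsin currents may boost synaptically driven firing without triggering spikes alone.

On the next mouse, add a second test before the drugs. Interleave ten 10 s steps each of melanopsin-high and melanopsin-low spectra, separated by 80 s of darkness. Both must saturate rods and match for both cone opsins, which limits melanopsin contrast in wild types. Require greater late or post-step firing to the high spectrum without a matching onset difference. Accept cells passing either test as putative ipRGCs, since the two find largely different cells. This may not work everywhere, so check that onsets match across the population and, ideally, that the effect disappears in melanopsin knockouts.

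Also shorten the other pre-drug stimuli, dark-adapt for 30 minutes in blockers, and try 60 s blue steps five minutes apart. If the alphas are silent, try raising potassium to about 6 mM.

Meanwhile, check whether your existing alphas remain tracked in the drugs, and average their trials for small, late rate increases. Clustering all 5,600 units on pre-drug responses may recover candidate groups.

If that fails, use the remaining three for patching large somata, with dye fills and SMI-32 staining.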